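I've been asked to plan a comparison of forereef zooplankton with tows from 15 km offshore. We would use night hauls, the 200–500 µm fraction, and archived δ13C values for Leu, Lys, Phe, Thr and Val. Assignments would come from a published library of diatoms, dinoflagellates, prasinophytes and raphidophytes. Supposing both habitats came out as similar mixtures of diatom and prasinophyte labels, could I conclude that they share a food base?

I would be claiming that two things are alike, using a classifier fed fewer measurements than it was validated with. When the measurement that distinguishes two categories is removed, the software goes on issuing both labels, but small, irrelevant differences decide between them. Populations that really differ can then receive much the same mixture.

Here the published validation uses six amino acids and I have five. Reef animals tend to resemble diatoms and offshore animals prasinophytes, so blurring that pair would push me towards announcing a common food base where there may be two.

And my missing acid, isoleucine, is the one that pair needs. Losing lysine leaves all four groups distinct, but losing Ile leaves diatoms and prasinophytes overlapping. This is known from a single library, with no error rate attached, so I'll measure the confusion myself. I'll fit the cultures on six acids and on my five, recentring each time, and read the cross-validated errors for that pair.

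If they merge, similar labels tell me nothing about whether the habitats share those sources. I'll then ask for Ile measurements or, failing that, drop the assignments and compare centred Phe, Thr and Lys directly between habitats.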